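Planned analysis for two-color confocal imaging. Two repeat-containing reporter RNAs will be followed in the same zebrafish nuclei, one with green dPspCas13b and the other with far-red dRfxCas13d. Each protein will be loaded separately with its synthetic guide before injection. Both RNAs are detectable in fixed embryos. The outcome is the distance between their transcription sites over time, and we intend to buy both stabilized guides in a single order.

The order will contain two different specifications, because these guides have opposite layouts. For PspCas13b (5′-spacer-repeat-3′), the first three nucleotides will carry 2′-O-methyl phosphorothioate. For RfxCas13d (5′-repeat-spacer-3′), the last three will. Both direct repeats will remain ordinary RNA. If we need a delivery marker, it will be 5′ Cy3 on the PspCas13b guide.

Choosing one end for the whole order would necessarily modify one guide's repeat, which its protein needs to recognize. A 3′ Cy3 can erase dPspCas13b labeling, leaving no pairs to measure. Omitting chemistry altogether sacrifices contrast and may leave the dRfxCas13d channel empty. Whether backbone protection alone harms a repeat is unsettled, but it is unnecessary through gastrulation.

Each complex will first be checked singly against plain and scrambled guides, with FISH as the reference, starting from about 5.6 µM protein and 8.4 µM guide. We will adjust the proteins independently, since more dRfxCas13d can help whereas more dPspCas13b adds background. Distances will be calculated between validated nuclear puncta in the two protein channels, after masking nucleolar aggregates.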